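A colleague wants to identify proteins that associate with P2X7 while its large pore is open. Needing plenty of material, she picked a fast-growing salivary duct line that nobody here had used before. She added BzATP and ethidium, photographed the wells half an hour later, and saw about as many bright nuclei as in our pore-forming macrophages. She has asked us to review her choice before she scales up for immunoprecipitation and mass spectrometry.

Hold the scale-up until you know that these cells also admit a larger dye. The canonical pore passes cations up to roughly 900 Da, but ethidium can get through more restricted routes. A line can equal the macrophages in bright nuclei without forming the pore, in which case your protein list would describe the wrong receptor state.

The decisive experiment is to run ethidium bromide (394 Da) and TO-PRO-3 (671 Da, both as salts) in parallel wells of duct cells and macrophages. Give each combination vehicle, BzATP, or BzATP with a selective P2X7 antagonist. Verify activation through a calcium response that needs extracellular calcium and shrinks with the antagonist.

Your photograph could also hide late entry, so record every few seconds for at least 20 minutes at 37°C with controlled pH. Use excitation and emission near 543/605 nm for ethidium and 633/661 nm for TO-PRO-3. Call a cell positive above that dye's vehicle mean plus three standard deviations, and compare both percentages and onset times. Leave out shedding cells, which can stain anyway. Watch for blebbing, then measure caspase-3 activation and viability at about 20 hours.

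If both dyes enter and the antagonist suppresses them, proceed with the proteomics. If the macrophages exclude TO-PRO-3, fix the assay. If only the duct cells exclude it, try longer or stronger stimulation to catch slow entry. Continued exclusion means ethidium permeability without a detectable large pore under these conditions, so the project needs a different model.

To follow up a mismatch, look for truncated receptors by splice-junction PCR and with an antibody that does not require the C-terminus. Retest differentiated cultures too, as permeability may change. Evidence for such mismatches is limited to one epithelial line, the link to truncation is correlational, and ethidium's route is unknown. Because the dyes also differ in charge, do not quote an exact size cutoff.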